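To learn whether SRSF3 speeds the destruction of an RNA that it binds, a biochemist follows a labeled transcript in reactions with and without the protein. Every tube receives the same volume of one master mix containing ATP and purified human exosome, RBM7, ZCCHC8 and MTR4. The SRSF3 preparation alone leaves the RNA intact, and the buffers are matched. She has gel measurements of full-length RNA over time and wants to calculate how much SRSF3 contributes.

Let R be the amount of intact RNA, E the concentration of decay machinery, and a the efficiency with which that machinery attacks this transcript. When RNA is well below saturation, dR/dt = −aER. Integration gives ln(R/R₀) = −kt, where k = aE.

Comparing conditions with and without SRSF3 therefore gives:

k₊/k₋ = (a₊/a₋) × (E₊/E₋).

The first factor describes what SRSF3 does to the handling of the RNA. The second describes any difference in the supply of machinery.

In a HeLa knockdown, these factors are entangled, because cells depleted of SRSF3 also lose some RBM7, ZCCHC8 and MTR4, which together form the exosome adaptor NEXT. Decay could then slow with no change in a.

Here the master mix fixes the supply, so E₊/E₋ = 1 and k₊/k₋ = a₊/a₋. The straightforward comparison is valid.

She should fit ln(R/R₀) against time for each reaction, check that it is linear, and take the negative slope as k. She can then report k₊/k₋ with a confidence interval from independent repeats. A ratio reliably above one means that SRSF3 directly stimulates decay in this system.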